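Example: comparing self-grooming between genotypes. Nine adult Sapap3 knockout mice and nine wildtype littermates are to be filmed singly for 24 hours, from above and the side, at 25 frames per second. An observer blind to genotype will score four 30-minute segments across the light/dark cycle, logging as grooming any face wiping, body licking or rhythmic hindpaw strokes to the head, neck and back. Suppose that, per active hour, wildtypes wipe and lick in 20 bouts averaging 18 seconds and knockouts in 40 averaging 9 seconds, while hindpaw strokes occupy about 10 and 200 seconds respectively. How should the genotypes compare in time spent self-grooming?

The knockouts should score about 50% more grooming time under this definition, but the whole excess comes from hindpaw strokes. Time spent wiping and licking is the same in both genotypes.

Wildtypes wipe and lick for 20 × 18 = 360 seconds per active hour, and knockouts for 40 × 9 = 360 seconds. The knockouts start twice as many bouts, but each lasts half as long. Adding hindpaw strokes brings the totals to about 370 seconds for wildtypes and 560 for knockouts.

Does it matter that these movements are pooled? Rhythmic hindpaw strokes to the head, neck and back are scratching, which some scoring schemes include in grooming and others treat separately. If scratching were rare, or similar in both groups, that choice would hardly affect the comparison. Here it differs twentyfold and supplies the entire 190-second gap, so an observer who excluded it would find no difference in duration from the same videos. Blinding cannot help, because the issue lies in the definition. The distinction also matters biologically, since scratching can reflect itch or skin lesions, which these knockouts can develop, as well as compulsive behaviour.

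The observer should therefore log scratching separately, report bout number and duration for each behaviour, and record skin condition. The accurate description is that knockouts scratch far more, and wipe and lick in more frequent, shorter bouts for an unchanged total time.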